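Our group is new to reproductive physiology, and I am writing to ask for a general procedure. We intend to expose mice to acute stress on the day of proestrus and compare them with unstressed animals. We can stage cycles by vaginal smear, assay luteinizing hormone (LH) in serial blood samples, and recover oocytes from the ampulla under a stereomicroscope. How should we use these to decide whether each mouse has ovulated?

Open the whole oviduct whenever you meet an unswollen or empty ampulla. Among mice stressed on proestrus that show no evening surge, most have no oocytes anywhere, but now and then one has oocytes that have already passed the ampulla. Recovery from the ampulla alone would record her as a failure to ovulate.

Schedule collection for about 16 to 17 hours after the expected LH peak. Cut out both oviducts, leaving the ovary and a bit of uterus attached, and place them in buffered saline. Verify that unstressed animals taken in the same session have distended ampullae containing oocytes in cumulus. Puncture every distended ampulla and count its contents. For the rest, and any that yield nothing, tease the tube apart from end to end with fine needles, recording the number and location of oocytes and marking damaged specimens. Then sort the mice into those with ampullary oocytes, those with oocytes further down, and those with none found.

Judge the surge independently. You can set its threshold three standard deviations above mean proestrous morning LH. Stressed mice sometimes have ampullary oocytes with no surge detected, or none despite barely crossing the threshold. An estrous smear will not decide matters either, as it reflects estradiol and appears without ovulation.

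Oocytes beyond the ampulla are documented in only a few mice of a single strain, after five hours of a new cage, restraint and predator odor. Other strains and stressors remain open, so search every cohort, even after several show nothing. The cause is unknown, with early ovulation and accelerated transport both possible. If timing matters to you, try collecting a further cohort before controls ovulate. Fresh oocytes then would indicate early ovulation, while finding none would settle little.

In your reports, show the further-down class separately with timing unconfirmed, and require two completely empty oviducts before writing "no ovulation detected by collection."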